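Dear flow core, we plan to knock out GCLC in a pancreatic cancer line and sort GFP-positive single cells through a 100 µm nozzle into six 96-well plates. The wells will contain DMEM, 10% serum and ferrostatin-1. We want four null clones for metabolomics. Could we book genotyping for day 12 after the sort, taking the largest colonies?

Before we fix a date, notice that your schedule relies on a protectant aimed at one expected consequence of the deletion. If cells die by another route, such protection leaves the mutants dying while their unedited neighbours grow.

Ferrostatin-1 targets ferroptosis, but GCLC-null pancreatic cancer cells can die largely by apoptosis, perhaps because GPX4 keeps working on other thiols. Vitamin E can fail entirely, and ferrostatin-1, though untested, is unlikely to suffice. Your largest colonies would probably retain GCLC, wasting the booking.

Please fill the wells with medium containing 3 mM freshly dissolved reduced glutathione and 100 µM β-mercaptoethanol, and keep both through expansion. Glutathione alone can support four days of growth yet give almost no colonies, and its ethyl ester cannot be assumed to refill the pool. Inspect at days 10 and 17, keep the small, late colonies, and book genotyping once those have expanded. Results differ between labs, so check your confirmed clones by withdrawing the supplements for 96 hours and comparing rescue by 20 µM Q-VD-OPh and 10 µM vitamin E.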